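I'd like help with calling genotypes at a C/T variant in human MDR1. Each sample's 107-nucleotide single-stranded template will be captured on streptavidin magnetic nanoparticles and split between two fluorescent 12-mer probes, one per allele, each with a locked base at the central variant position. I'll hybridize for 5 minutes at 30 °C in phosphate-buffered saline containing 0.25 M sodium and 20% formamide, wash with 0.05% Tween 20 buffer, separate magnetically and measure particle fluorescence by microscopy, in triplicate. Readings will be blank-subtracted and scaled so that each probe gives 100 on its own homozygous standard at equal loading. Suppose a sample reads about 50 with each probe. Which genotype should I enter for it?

I'll start from what the scale means. A homozygote puts all its template into one allele and reads 100 with the matching probe. A heterozygote has half as much of each, so it should read about 50 with both. Separate scaling already accounts for differences in probe brightness and binding efficiency.

If that call turned out wrong despite good standards, where would I look? One candidate is cross-hybridization, especially a G·T wobble pair, which is a relatively stable mismatch. But a central mismatch is very costly in a 12-mer, the locked base generally sharpens discrimination, and formamide adds stringency. More decisively, a homozygote would still read about 100 with its own probe. To give 50 with both, it would need both half the expected loading and almost no discrimination, and the latter would be obvious on reading each standard with the opposite probe. Modest cross-binding would just lift a heterozygote somewhat above 50.

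The step the standards really can't see is the preparation of this particular sample. Poor capture or template folding could reduce the signal, but would leave a homozygote strongly lopsided, perhaps 50 and near zero. A mixture of CC and TT material could mimic a heterozygote, and triplicate readings would repeat that error faithfully. However, it would need nearly equal contributions from the two, whereas trace carryover into a sample with adequate DNA usually gives a minor second signal. Nothing here points to such a mixture, and a true heterozygote is much more likely.

I would enter the sample as C/T, heterozygous. Two balanced, half-strength signals are just what this assay should produce for one copy of each allele.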